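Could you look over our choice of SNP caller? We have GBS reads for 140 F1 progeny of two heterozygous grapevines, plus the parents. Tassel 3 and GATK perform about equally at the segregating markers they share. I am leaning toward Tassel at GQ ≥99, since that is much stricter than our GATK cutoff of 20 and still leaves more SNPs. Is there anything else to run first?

Yes, check the sites your comparison excluded. Despite that cutoff, Tassel 3 can turn far more monomorphic sites into SNPs by overcalling heterozygotes.

Sort each caller's whole output by the fraction of called vines that are heterozygous. Below 0.2, assume monomorphism and count every minor-allele call as wrong. From 0.2 to 0.8, count minor-allele homozygotes and inconsistent parents if minor allele frequency is ≤0.37, and otherwise homozygous parents. Above 0.8, count homozygous progeny and heterozygous parents.

Vary GQ, keep the tallies separate, and compare callers at equal numbers of middle-range calls.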